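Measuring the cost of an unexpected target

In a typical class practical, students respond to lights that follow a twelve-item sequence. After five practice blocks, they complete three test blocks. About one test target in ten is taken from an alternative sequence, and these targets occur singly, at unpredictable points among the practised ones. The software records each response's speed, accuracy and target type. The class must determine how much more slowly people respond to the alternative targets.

Most people would first pool each target type and subtract, and here that is correct. Pooling understates disruption when a replacement sequence repeats continuously, because participants begin adapting within a few cycles and must readjust when it ends. These alternative targets occur singly, so there is no sustained run to adapt to or recover from.

For each participant, subtract the median correct reaction time for practised test targets from that for alternative targets. Report the mean difference with its confidence interval, alongside the error rates for both types.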